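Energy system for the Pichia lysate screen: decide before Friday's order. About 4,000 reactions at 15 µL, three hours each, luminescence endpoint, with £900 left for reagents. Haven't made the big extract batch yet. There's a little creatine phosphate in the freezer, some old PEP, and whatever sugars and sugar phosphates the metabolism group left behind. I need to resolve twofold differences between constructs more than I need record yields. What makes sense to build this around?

Try fructose-1,6-bisphosphate (FBP) in crude extract before Friday, with creatine phosphate and creatine kinase as the established fallback. FBP needs no purchased kinase and can yield more, provided you skip gel filtration and dialysis, which probably remove small molecules that glycolysis needs. Added NAD+ and phosphate don't appear to compensate, and NAD+ can lower yields in crude extract. Old PEP adds another unknown.

Your screen totals 60 mL, so plan for 80 mL. At 25 mM creatine phosphate and 0.2 mg/mL kinase, that is about 0.7 g and 16 mg. At 20 to 40 mM FBP, it is 1 to 2 g.

1. Price the luminescence reagent first, as it will probably dominate the budget. For firefly luciferase, homemade assay buffer with D-luciferin is much cheaper than a kit. Reserve money for mRNA too.
2. Check the leftovers for FBP and borrow some kinase. FBP's advantage isn't guaranteed, so desalt half a small pilot extract and test both systems in both halves, titrating magnesium from 1 to 5 mM for mRNA templates (up to 10 with FBP). Take a time course to three hours and confirm that halving the template roughly halves the signal.
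3. If FBP matches or beats creatine phosphate, order 5 g. Otherwise, or if you can't test in time, order 2 to 5 g of creatine phosphate and about 50 mg of kinase, each from one lot.
4. Then make about 40 mL of extract by the chosen method, pool it and freeze it in plate-sized aliquots.

Triplicates with a reference construct on every plate should resolve twofold differences comfortably if variation stays below about 20%. An early plateau is acceptable provided the signal holds and rankings agree with an earlier read.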